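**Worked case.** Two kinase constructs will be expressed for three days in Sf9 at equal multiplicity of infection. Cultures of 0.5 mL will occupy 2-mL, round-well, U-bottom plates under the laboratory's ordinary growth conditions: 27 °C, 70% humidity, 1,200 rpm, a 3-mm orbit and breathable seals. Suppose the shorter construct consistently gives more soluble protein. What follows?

**Solution.** A setting used for healthy cells is being carried over to cells that infection will enlarge. Larger bodies sink faster, and they accumulate on the bottom if agitation is too weak to lift them. At 800-1,000 rpm in such plates, this happens to infected Sf9, and the resulting scatter can pass for a difference between constructs.

Here, however, the ordinary setting is already 1,200 rpm, which supports infected cells at this volume, well shape and orbit. The comparison can therefore be read in the normal way. Conclude that the shorter construct yields more soluble protein under these conditions, and take it forward to scale-up.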